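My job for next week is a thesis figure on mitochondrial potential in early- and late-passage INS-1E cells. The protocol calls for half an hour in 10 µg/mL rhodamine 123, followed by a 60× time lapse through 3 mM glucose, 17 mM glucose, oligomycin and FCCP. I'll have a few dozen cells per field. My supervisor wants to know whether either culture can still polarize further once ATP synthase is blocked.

Where I draw the regions will decide this figure. Around whole cells, I'd get a convincing dip after oligomycin, because it dims the mitochondria of glucose-stimulated INS-1E cells. Calling that hyperpolarization would assume their brightness was fixed by quenching. I need cytosolic dye alone, and the nucleus gives me that.

So I'll generate mitochondrial images with a spatial high-pass filter and give their intensity its own panel to show the dimming. Their maximum projection over the whole run will tell me which parts of each nucleus stay clear. Those are my regions, to be read from unfiltered frames minus background.

Each passage also needs a vehicle well alongside the one receiving 2 µg/mL oligomycin. I want to see nuclei go down at 17 mM glucose and up at 1 µM FCCP, or else I'll redo the comparison with calibrated TMRM.

I'll describe a culture as polarizing further only if its nuclear and whole-cell traces both drop beyond vehicle. A dip with steady nuclei goes into the legend as mitochondrial dimming.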